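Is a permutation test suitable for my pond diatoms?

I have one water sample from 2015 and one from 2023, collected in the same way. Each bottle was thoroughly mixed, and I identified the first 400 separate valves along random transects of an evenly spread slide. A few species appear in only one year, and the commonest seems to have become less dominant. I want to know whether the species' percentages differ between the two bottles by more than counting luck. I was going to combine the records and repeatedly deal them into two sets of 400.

Yes, go ahead. Combining years causes trouble when the shuffled result is subtracted as noise from a change in biomass. Shuffling preserves each year's total count, so an across-the-board decline ends up inside the baseline. For that job you would estimate noise from random halves of each year's sample.

Your totals are fixed at 400 by the counting rule, and you are asking about percentages. Equal relative abundance is exactly the hypothesis that shuffling tests.

Calculate Pearson's chi-squared statistic on the species-by-year table. Shuffle the year labels among all 800 valves, keeping 400 in each group, and recalculate it 9,999 times. If b shuffles give a value at least as large as yours, then p = (b + 1)/10,000. Keep the rare species in, since the permutation handles small counts.

Report the percentages alongside the p-value. A small value means that composition differs between these two bottles. Describe species missing from one count as undetected in that year.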